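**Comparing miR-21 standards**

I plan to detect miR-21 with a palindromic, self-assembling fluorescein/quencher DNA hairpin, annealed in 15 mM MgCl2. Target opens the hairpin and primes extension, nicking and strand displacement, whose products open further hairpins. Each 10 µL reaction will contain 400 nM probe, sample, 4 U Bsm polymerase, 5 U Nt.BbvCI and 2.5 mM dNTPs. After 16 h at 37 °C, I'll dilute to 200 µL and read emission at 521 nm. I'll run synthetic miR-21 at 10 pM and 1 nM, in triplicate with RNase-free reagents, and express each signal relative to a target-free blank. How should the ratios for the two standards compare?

Each reaction contains 4 pmol of probe. The 10 pM standard supplies 0.1 fmol of target and the 1 nM standard supplies 10 fmol, taking these as final concentrations. Opening every hairpin therefore requires about 40,000 openings per target in one case and 400 in the other. The dNTPs, at 25 nmol or more, amount to thousands of nucleotides per hairpin, so the probe should run out first.

The main risk is that both reactions finish long before they are read. Because products open further hairpins, growth is roughly exponential, and the two standards need only about 15 and 9 doublings. At a rough doubling time of 2 to 10 minutes, both finish within about three hours. Leaving the lower standard clearly unfinished at 16 hours would require doublings slower than about an hour, or early loss of enzyme activity, neither of which is likely at 37 °C. The hundredfold difference in input becomes a delay of about seven doublings, which a late endpoint cannot see. Dilution to 200 µL does not recover that information.

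The blank is also vulnerable. Transient hairpin opening, priming between palindromic segments and untemplated synthesis by the polymerase with the nicking enzyme can all feed the same cycle. Spurious initiation in just one probe molecule per 40,000 would match the lower standard. Such background commonly emerges within a few hours in nicking amplification, so the blank will probably approach the plateau too. RNase-free reagents do not prevent this.

The two ratios should therefore be about the same, and probably both close to 1. If the blank stays dark, they will be higher but still similar. To distinguish the standards, follow fluorescence in real time and compare times to threshold, or choose an early endpoint, perhaps 30 to 90 minutes, at which the standards differ and the blank remains low.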